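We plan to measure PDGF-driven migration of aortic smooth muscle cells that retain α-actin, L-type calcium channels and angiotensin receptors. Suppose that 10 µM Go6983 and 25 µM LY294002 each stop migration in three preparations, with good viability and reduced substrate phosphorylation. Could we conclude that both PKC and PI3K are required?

You would be identifying each pathway from one inhibitor at one dose, and an inhibitor that spills into another process delivers both effects together. In sea urchin embryos, slightly too much of the BMP inhibitor Smad6 also silences Nodal targets, probably through related machinery, exaggerating BMP's apparent role.

Your drugs both reportedly affect L-type channels, which probably explains their block of elongation in bone cells. In muscle that is only a suspicion, but one channel could masquerade as two kinases.

Your replicates, viability and blots would look identical either way. Before assigning either kinase, test an unrelated PKC inhibitor and wortmannin (up to 1 µM, replenished, checking phospho-Akt). Try the PKC activator PMA alone, and block the channels with nifedipine and diltiazem separately. Claim only those kinases on which independent perturbations agree.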